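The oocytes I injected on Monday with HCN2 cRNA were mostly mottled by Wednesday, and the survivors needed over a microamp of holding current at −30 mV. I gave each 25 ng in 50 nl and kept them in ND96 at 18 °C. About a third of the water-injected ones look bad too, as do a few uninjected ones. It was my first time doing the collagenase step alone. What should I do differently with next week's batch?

Go gentler on the collagenase, as overdigestion is the likeliest cause. Your uninjected cells are suffering too, and HCN2 should be essentially closed at −30 mV, so that microamp is probably leak.

Tease the ovary into small clumps and rock gently at room temperature in calcium-free OR2 with 1 to 2 mg/ml collagenase, since calcium speeds digestion. Check every 10 minutes from half an hour onwards, and stop when about half the oocytes are free of their follicles. Wash five or six times in OR2 before returning them to ND96, and remove remaining follicles with forceps.

Let them recover overnight, then inject only firm, evenly pigmented stage V or VI cells. Injection seems to be adding damage, so use a sharp tip of about 15 to 20 µm. Because the HCN2 group fared worst, try 5 ng alongside 25 ng. Keep them uncrowded at 16 to 18 °C with 50 µg/ml gentamicin and 2.5 mM pyruvate, changing the solution and removing casualties daily.

Ask an experienced colleague to digest half of the same ovary, and keep both controls. If only yours deteriorate, it's the digestion. If both halves do, try fresh solutions and another frog. If only the cRNA groups suffer, repurify the RNA.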